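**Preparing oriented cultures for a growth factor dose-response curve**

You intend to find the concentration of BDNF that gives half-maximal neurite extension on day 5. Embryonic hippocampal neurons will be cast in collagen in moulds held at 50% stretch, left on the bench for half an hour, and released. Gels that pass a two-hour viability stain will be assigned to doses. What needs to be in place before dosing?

Shorten the bench step first. On your schedule, most neurons will pass the early stain, yet few will remain alive on day 3, leaving little from which to fit a curve.

Release at about five minutes, when short fibrils have appeared but the collagen is still partly fluid. Set the gels at 37 °C for 30 minutes and then feed them. Reserve undosed gels for live/dead and metabolic assays on day 3, alongside an unstretched gel that had just five minutes on the bench.

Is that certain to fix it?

The short hold does keep these neurons alive and align their neurites, but the exact minute is not guaranteed, because your collagen may set faster or slower. Look at labelled fibrils immediately before release and once the gel is firm. If the first image shows none, you are early. If the second shows long, buckled ones, you were late. Should the time need changing, try the earliest release that gives good alignment. Fit your curve only to batches whose survival holds up on day 3.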